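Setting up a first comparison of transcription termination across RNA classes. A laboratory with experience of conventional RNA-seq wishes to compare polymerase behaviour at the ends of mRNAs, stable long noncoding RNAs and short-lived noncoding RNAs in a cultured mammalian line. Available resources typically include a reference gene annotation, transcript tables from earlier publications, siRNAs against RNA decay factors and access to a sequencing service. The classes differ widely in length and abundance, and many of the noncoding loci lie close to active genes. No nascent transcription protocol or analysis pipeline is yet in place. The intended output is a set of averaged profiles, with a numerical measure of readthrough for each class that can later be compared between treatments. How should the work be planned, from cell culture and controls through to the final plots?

I would use TT-seq, which captures newly made RNA, including unstable transcripts beyond the poly(A) site, and suits an RNA-seq laboratory. Choose mNET-seq or PRO-seq instead if polymerase position or pausing is the main question.

Grow three biological replicates of about ten million subconfluent cells. Label with 500 µM 4sU for five to ten minutes, lyse in TRIzol and add labelled fly or yeast RNA as a spike-in. Fragment, biotinylate, purify on streptavidin and sequence stranded libraries to about 50 million pairs. Pilot with an unlabelled control, checking enrichment by qPCR.

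Define classes by retesting published tables with separate, replicated, stranded RNA-seq after EXOSC3 or control siRNA, since misclassified stable RNAs can give the short-lived class their own 3′ features. Confirm short-lived entries that rise roughly twofold or more, and try nearby cutoffs. Faint entries remain undecided, and unresponsive ones may be degraded by other nucleases. Keep the main comparison unperturbed, since decay factor depletion can alter termination. XRN2 depletion is a useful positive control, although partial knockdown may do little.

Verify transcript ends in your line, ideally by 3′ end sequencing. Exclude loci with active same-strand neighbours within about 10 kb downstream, and report how many survive. Short-lived RNAs often lack a discrete end, so also align them by start site.

Calculate readthrough as signal density in the first 5 kb downstream divided by gene body density, fixing coordinates across treatments. Plot profiles normalised to each gene body, with bootstrap intervals, heatmaps and per-replicate median indices. Show the full, confirmed and unconfirmed short-lived sets separately, and describe the class from the confirmed set. Finally, repeat on subsets matched for length and nascent expression.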